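Split-luciferase sensors are meant to turn a DNA damage signal, poly(ADP-ribose), into light. High peroxide doses dim them although the polymer is present, possibly by oxidative interference with the readout, so a sound sensor appears broken.

MG132 blocks the proteasome and should make its substrates accumulate. Yet long, strong treatment can deplete an introduced protein, because its RNA falls for unknown reasons. Both treatments reach the reporting system itself.

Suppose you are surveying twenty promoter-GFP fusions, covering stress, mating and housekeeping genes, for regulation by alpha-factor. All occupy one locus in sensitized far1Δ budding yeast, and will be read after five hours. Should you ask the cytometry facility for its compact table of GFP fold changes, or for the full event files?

Here pheromone is the treatment, and the cell's accumulation of GFP is the exposed step, like light production or transgene expression above. This error happens to run upward. Expect three- to fourfold more reporter per cell regardless of promoter, despite far1Δ. The rise is dose-dependent and needs Ste12, so the table could make nearly everything look like a mating target. Gentler dosing would also weaken real induction, so request the event files and correct the signal.

1. Include PGK1 and TDH3 reporters and reporter-free cells in every condition.
2. Retain shmooing cells when gating.
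3. Subtract treatment-matched autofluorescence and divide by linear side scatter.
4. Verify that constitutive fold changes now lie near one.
5. Confirm promoters that clearly depart from them by measuring mRNA.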